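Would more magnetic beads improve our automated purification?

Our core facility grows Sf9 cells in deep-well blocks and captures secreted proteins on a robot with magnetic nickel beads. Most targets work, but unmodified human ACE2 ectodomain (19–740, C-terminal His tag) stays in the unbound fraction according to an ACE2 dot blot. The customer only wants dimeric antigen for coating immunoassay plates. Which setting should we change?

Change the construct to ACE2 T371W. Active ACE2 is a carboxypeptidase that can nibble away its terminal histidines while still in the culture well, leaving extra beads nothing to grip. Probe your dot blot samples with anti-His, where a weak signal would support this explanation.

The mutation plugs the substrate pocket and spares the tag, and plate coating requires no activity. Grow it without EDTA, since chelation limits recovery to at most 1 mg/L, against roughly 10 mg/L for the untreated mutant. Deep-well yields may differ, so try a few wells first.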